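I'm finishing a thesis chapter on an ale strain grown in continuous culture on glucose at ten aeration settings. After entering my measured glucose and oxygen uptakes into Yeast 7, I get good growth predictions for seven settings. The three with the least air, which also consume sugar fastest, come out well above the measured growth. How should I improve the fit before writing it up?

Most people would first raise ATP maintenance until those three points came down. That would also drag down your seven good predictions and leave the likely cause in place. An excess confined to high glucose-to-oxygen ratios suggests an internal loop, and Yeast 7 has one through an unsupported mitochondrial aspartate transporter.

Keep both uptake constraints and add `model.reactions.get_by_id("r_1117").bounds = (0, 0)` at all ten settings. Maximize growth again, and overlay the old and new residuals against the uptake ratio. The three high points should fall while the others hardly shift.

One block may not be enough. In that case, run parsimonious flux balance analysis on the worst setting, which holds growth at its maximum while minimizing total absolute flux. Look for unusually large exchanges and for cycles carrying far more flux than glucose uptake. Read what each protein in those cycles is documented to do, disable unsupported reactions one at a time, and repeat all ten predictions after each change.

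Fit maintenance only after that, and report slope and residuals with your correlation.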